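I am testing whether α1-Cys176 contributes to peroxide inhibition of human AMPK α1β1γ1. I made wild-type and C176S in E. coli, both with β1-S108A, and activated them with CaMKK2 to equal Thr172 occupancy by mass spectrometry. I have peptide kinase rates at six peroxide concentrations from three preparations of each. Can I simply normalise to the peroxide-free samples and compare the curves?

Yes. The usual concern with bacterial C176S is that it can lack the β1-Ser108 autophosphorylation found in wild-type, which changes drug responsiveness. Both your complexes have alanine there, so that difference cannot arise, and Thr172 is already matched.

Divide each rate by its own preparation's peroxide-free rate, fit each preparation separately, and compare the half-inhibitory concentrations on a log scale with confidence intervals. Report the starting specific activities too. A reproducible shift towards higher peroxide concentrations in C176S would support a contribution from that cysteine.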